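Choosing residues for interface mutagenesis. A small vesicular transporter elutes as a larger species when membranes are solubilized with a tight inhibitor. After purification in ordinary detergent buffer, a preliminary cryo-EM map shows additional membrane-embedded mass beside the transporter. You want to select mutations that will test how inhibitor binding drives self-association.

Verify the particle before ordering primers. The shift proves neither self-association nor occupancy, since the extra mass may be a host complex. Check color, gel bands and mass spectrometry against the host proteome. Even nearly irreversible, gradient-stimulated inhibitors can be absent after drug-free purification, yet bind purified protein without a gradient. Incubate the finished sample with 100 µM inhibitor, in molar excess, for two hours on ice. Outcomes differ among laboratories, so compare pocket density and conformation with and without this incubation, and mutate only confirmed contacts.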